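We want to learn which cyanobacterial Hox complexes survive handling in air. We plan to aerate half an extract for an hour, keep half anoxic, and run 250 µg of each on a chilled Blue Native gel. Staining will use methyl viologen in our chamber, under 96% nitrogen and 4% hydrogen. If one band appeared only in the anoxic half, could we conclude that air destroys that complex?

Not yet, because you would be judging survival at a single, low level of stimulation. A working system that needs a harder push can look just like a dead one. Long segments of rat lymph vessel, for example, usually ignore pressure gradients that slow contractions in short ones, probably because the fluid drags too weakly on their walls.

Your push is hydrogen, which both feeds the enzyme and helps reactivate it after oxidation. The chamber provides only about 30 µM. An air-exposed Hox form can go unstained under dilute hydrogen yet stain under pure hydrogen, although the mechanism is unresolved. You could therefore overstate irreversible damage.

Let pure hydrogen decide which forms remain capable of activity. Seal a gel carrying both halves and a deletion control in anoxic dye solution, flush with 100% H2 at a safely vented station, and keep it under that gas until no new bands appear. Use chamber gas only for a duplicate matched in load, dye and time. If the band returns under pure hydrogen, that complex was not destroyed.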